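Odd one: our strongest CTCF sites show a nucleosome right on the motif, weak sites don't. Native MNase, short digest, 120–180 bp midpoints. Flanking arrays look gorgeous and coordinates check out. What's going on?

My best bet is that CTCF itself is protecting those fragments. MNase reports protection by any protein, and after a short digest, bound CTCF with its partners and untrimmed flanking DNA can give fragments of roughly 120–140 bp, inside your window. The strongest sites would give the most signal, and your well-phased arrays fit CTCF occupancy, though confirming it takes CTCF ChIP.

The particle's size and identity are unsettled and may vary with protocol, so I'd check in this order:

1. Plot fragment length against midpoint position, oriented by motif, with no size filter. Note the length at which the central cluster fades, since it can extend into the core nucleosome range. You may also see a footprint below about 80 bp, unless library size selection removed it.
2. Replot with about 162–188 bp fragments, keeping the minimum above that cluster, and track 122–137 bp separately. Leave out the canonical 147 bp class, since lightly digested nucleosomes often retain linker and the longer fragments separate better. Expect a central gap with flanking arrays, although this filter could also hide a fragile nucleosome.
3. Run a digestion series, say 1, 4 and 16 times your current enzyme amount. The central signal should shrink or disappear while the flanking nucleosomes persist.
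4. For a firm answer, do H3 ChIP on light and heavier digests, since a fragile nucleosome would also vanish with more enzyme. H3 at the flanks but not the centre indicates nonhistone protection. Central H3 that falls with digestion would suggest a fragile nucleosome, perhaps on alleles where CTCF is temporarily absent.

Meanwhile, describe the peak as MNase protection until you have histone evidence.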